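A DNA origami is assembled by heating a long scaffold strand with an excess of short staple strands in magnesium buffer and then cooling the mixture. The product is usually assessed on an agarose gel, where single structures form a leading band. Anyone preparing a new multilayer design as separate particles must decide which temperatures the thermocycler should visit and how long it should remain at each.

Slower cooling is not automatically safer. Even intricate designs can fold in 1–4 hours across a few degrees, sometimes above 60 °C, and additional warmth seems chiefly to make finished structures aggregate. Locate those degrees by recording light scattering while cooling from 67 °C in 1 °C steps of 30 minutes. In production, denature, hold only where intensity rose strongly, allow each step its time to plateau, and chill promptly to 4 °C. Evidence is limited and some designs may need longer, so verify the product by gel and imaging.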